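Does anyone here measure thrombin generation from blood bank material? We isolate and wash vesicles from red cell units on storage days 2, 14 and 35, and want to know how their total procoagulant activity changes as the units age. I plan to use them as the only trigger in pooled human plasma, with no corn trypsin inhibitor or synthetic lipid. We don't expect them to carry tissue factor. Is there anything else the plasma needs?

Yes, it needs antibodies that block tissue factor pathway inhibitor (TFPI). Despite its name, TFPI also restrains factor Xa and early prothrombinase, which may be why blocking it helps even when vesicles show no tissue factor activity.

Your day 2 preparations will probably be weak. In untreated plasma, weak samples tend to produce sluggish, irreproducible curves that outlast a 90-minute run. You lose endogenous thrombin potential and get exaggerated peaks, so the starting point of your time course is unreliable. Skipping the two additives is right, but it does not prevent this.

Try inhibitory anti-human TFPI at 100 µg/mL for 15 minutes at 37°C, and use the treated plasma for samples, blanks and calibrators alike. Source the pool from low-contact-activation citrate tubes, for example Sarstedt Monovette 0.106 M, throwing away the first tube drawn. Since you are leaving the contact pathway open, activation during collection could pass for vesicle activity.

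I am extrapolating to stored red cells, so titrate until day 2 curves finish and buffer-only wells stay flat. Then compare peaks across storage days.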